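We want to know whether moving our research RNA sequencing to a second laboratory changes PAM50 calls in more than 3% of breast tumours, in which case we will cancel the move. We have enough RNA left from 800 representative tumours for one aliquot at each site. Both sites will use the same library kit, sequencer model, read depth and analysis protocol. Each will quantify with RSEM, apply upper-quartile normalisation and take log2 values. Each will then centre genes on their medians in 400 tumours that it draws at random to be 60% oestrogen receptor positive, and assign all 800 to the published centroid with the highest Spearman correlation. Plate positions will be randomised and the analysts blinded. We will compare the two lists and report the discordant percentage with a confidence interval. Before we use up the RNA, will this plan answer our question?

With 800 tumours, an observed discordance of 3% would have a 95% confidence interval of roughly 2% to 4.4%. That can separate a negligible change from a substantial one, although even one percentage point added by the analysis could sway your decision. Randomised plates and blinding deal with position effects and analyst bias. Ordinary repeat-measurement noise will be included, but it should be modest with good RNA and adequate depth, and it is part of the disagreement you would see between sites.

Would the two sites produce identical calls if you handed them identical reads? The quantification, normalisation and centroids are the same, but each site draws its own 400 tumours for centring. Fixing both draws at 60% oestrogen receptor positive prevents a large imbalance, yet they will still contain different tumours and give different medians. If both come from your 800, the difference for a typical gene will be around 0.06 of its standard deviation across tumours.

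That small shift is applied to every tumour, and it will not simply average away over fifty genes, because many of them move together. A draw containing slightly more proliferative tumours makes all 800 look less proliferative after centring. Luminal A and luminal B lie along a continuum, and your rule forces a call however close the correlations are, so some borderline tumours will switch. I cannot give the exact number without your data, but one or two in a hundred is plausible. Your limit is only 24 tumours, so eight to sixteen switches from centring could help cancel a perfectly acceptable move. The confidence interval would not reveal where they came from.

I would therefore draw one set of 400, still 60% receptor positive, and give both sites that same list. Each should calculate the medians from its own measurements of those tumours, so that centring still removes consistent gene-specific offsets between laboratories. This costs no RNA and guarantees that identical data give identical calls. With that change, send the aliquots.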